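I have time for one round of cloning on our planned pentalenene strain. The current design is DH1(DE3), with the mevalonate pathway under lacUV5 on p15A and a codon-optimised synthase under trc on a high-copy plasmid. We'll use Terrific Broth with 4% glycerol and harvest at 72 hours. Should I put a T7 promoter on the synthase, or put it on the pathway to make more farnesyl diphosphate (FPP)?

The first thing most would ask is whether the host can read a T7 promoter, and as a DE3 lysogen it can. The real issue is that one option enlarges the source of an intermediate and the other enlarges its sink.

Enlarging a source pays only if the sink has room to spare. Otherwise the intermediate mounts up, and where it inhibits an earlier enzyme, the new capacity is partly switched off.

Your sink is the synthase, and FPP inhibits mevalonate kinase. Strengthening the pathway would therefore probably buy extra protein burden and little pentalenene. You would have spent your one round, and might decide that the strain was already at its limit.

Spend it on the synthase. Although high-copy trc with optimised codons sounds generous, it can forfeit about 70% of the titre in this system. Put the synthase alone under T7 on a ColE1-type plasmid and leave the lacUV5 pathway as it is. Expect a gain of threefold or a little more, probably from faster conversion and reduced feedback together. That figure belongs to this enzyme, and plant α-isocomene synthase gains only about a fifth. Keep the trc design as your control, and compare the two daily for three days at several IPTG levels, bearing in mind that IPTG induces both modules and can't balance them for you.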